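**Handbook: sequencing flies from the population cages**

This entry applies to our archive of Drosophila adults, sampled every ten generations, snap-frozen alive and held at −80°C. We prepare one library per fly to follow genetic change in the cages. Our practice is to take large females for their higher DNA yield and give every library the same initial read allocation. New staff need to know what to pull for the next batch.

Libraries reflect both starting DNA and decay after death. In old air-dried flies, decay seems to dominate, so small males can outperform females, which may dry more slowly. Ours were frozen alive.

1. Keep choosing females, because freezing prevented that period of decay and their extra tissue remains useful.
2. Allocate reads equally, because no group is expected to be weak.
3. Check insert length, mapping and duplication in early reads, because size is an uncertain guide, with mixed findings among labs even for dried flies.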